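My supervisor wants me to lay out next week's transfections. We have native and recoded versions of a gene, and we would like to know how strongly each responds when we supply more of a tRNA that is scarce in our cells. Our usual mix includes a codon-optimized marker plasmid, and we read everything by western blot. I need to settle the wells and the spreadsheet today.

My most important choice is what goes under the dividing line. I will use total protein, or an endogenous protein that I have checked against it, because the marker draws on the tRNA supply I am altering. Avoiding the matching codon does not guarantee immunity: optimized GFP nearly lacks that codon for tRNA-Thr(UGU), yet responds to it in HEK293 cells.

Suppose my recoded gene doubled and the marker tripled. Their ratio would fall by a third, and I would mistake a gain for inhibition.

The spreadsheet therefore needs three outcomes, one for each gene version and one for the marker. Each is signal over loading at a given dose, divided by signal over loading at zero dose. I will compare the sizes of these responses without requiring the recoded version to stay still.

On the plate, I need wells that titrate the tRNA against the marker alone, since the GFP precedent may not extend to other tRNAs or cells. I will also include an unrelated tRNA for specificity and repeat the transfections independently to average out delivery.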